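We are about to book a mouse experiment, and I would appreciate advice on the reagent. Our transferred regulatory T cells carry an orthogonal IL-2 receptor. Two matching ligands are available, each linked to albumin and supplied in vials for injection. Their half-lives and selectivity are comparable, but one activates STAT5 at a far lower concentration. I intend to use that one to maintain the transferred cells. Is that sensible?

Your potency values come from cells encountering ligand supplied from outside, which is also what happens after injection. Rankings can flip when a cell constantly manufactures cytokine joined to its own receptor, and that design needs weak variants and a linker screen. Your ligands are attached to albumin and dosed separately, so that concern does not apply.

Go ahead with the potent one. Run your normal dose range with a vehicle control, count transferred and host T cells, and keep the lowest dose that maintains the graft selectively.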